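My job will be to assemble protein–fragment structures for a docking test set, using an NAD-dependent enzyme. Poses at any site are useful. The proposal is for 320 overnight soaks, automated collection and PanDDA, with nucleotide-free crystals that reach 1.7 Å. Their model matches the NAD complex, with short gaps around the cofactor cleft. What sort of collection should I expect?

I notice that entry to the collection depends on standing out from a crowd. With enough observations, some stand out for irrelevant reasons, and they may outnumber the ones I want. Hybrid yeast sequencing comes to mind, where short runs of markers falsely suggest loss of one parent's DNA, probably because occasional miscalls accumulate over so many positions.

What would stand out irrelevantly here? The gaps suggest loops that are mobile without NAD. Their density will differ between crystals, so I should expect a long event list with few believable ligands. If I built fragments into it, I'd be testing docking programs against fictional poses.

So 1.7 Å and a familiar fold won't save this apo screen from its loops. I can do without poses in the cofactor pocket, and will co-crystallize with saturating NAD, beginning with 5 mM for 20 mg/ml protein. I'll check that the cofactor and loops remain clear after mock soaking, then look for recurring events in about 40 solvent-only datasets before using up the library.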